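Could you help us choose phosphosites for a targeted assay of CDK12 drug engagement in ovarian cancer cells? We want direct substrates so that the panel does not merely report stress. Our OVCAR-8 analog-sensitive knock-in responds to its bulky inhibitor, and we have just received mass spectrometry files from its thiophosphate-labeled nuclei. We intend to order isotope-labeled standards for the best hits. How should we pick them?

Hold the order until you know that labeling was deep enough. An inhibitable knock-in can label so faintly that your best markers never appear.

1. Search your files for the noncanonical repeats of the polymerase II C-terminal domain, and blot an alkylated aliquot for thiophosphate ester. If the domain appears and specific signal is strong, you can omit step 2.
2. Otherwise, express additional tagged CDK12-AS in your knock-in. This is the change that matters most. Establish by immunoblot that levels rose and by immunoprecipitation that it binds cyclin K. Then relabel. You may gain severalfold more candidates, but experience across cell lines is lacking, so compare old and new samples by blot.
3. Require each site in every replicate, using at least two. Exclude anything found in analog-treated wild-type nuclei or in your labeling line given ordinary ATP.
4. Choose sites that fall after drug treatment at endogenous CDK12 levels, since overexpression can create false targets. Include a CDK12/13 inhibitor to expose compensation, and flag shared sites as reporting on both kinases.
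5. Confirm the finalists with purified kinase, then buy the standards.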